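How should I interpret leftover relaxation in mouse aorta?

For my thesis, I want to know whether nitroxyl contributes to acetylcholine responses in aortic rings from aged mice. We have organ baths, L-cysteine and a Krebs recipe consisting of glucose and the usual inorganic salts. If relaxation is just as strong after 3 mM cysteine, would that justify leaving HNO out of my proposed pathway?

You would first need to show that your assay can detect HNO. In healthy rat mesenteric arteries, five minutes with 3 mM cysteine leaves relaxation to the HNO donor Angeli's salt uninhibited when the Krebs has no chelator. With EDTA present, cysteine inhibits it. That rescue isn't established for mouse aorta or endogenous HNO, so check your own preparation.

Use EDTA throughout, taking roughly 26 µM as an adjustable starting value. Alongside acetylcholine, run full Angeli's salt curves with and without 3 mM cysteine, in the same buffer and in aortas from the same aged mice. Any young comparison group needs its own check, because groups can differ: diabetic rat mesenteric arteries keep their cysteine inhibition without EDTA.

Fit potency and maximum, since a drop in either counts. Such a drop for acetylcholine would favour HNO involvement, although it wouldn't prove it. If neither drops for Angeli's salt, your assay is missing a known donor.

Should all you have be a chelator-free null without that control, record it as inconclusive and keep HNO among your candidates.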